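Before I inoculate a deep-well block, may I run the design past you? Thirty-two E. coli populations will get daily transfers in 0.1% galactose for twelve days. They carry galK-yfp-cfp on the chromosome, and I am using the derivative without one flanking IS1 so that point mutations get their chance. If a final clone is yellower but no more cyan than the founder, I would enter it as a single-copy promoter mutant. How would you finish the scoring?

Your only copy count comes from cfp, while selection acts on galK. In this setup galK amplifies in some clones without CFP rising, despite the missing IS1.

Run triplicate genomic qPCR for galK and a distant reference on each candidate, an ancestral-looking sibling and the founder. Calculate E^(founder Ct − clone Ct) for each gene, taking the per-cycle amplification factor E from a dilution series, and divide galK by reference. Score elevated dosage as amplification and retest that entire class. Sequence the promoters, and reserve your label for mutated ones at founder dosage.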